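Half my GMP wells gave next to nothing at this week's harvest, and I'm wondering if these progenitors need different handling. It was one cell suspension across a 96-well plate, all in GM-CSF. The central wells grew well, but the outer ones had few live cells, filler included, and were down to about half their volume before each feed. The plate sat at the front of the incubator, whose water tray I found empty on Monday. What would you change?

I'd fix evaporation before changing how you handle the GMPs. Losing half the volume roughly doubles the salt concentration, which explains why the filler died too, and the central wells show that your cells and GM-CSF are fine.

Refill the tray with sterile water and check it twice a week. Use only the inner 60 wells, with 200 µL of culture in each, and fill the outer 36 with 200 to 250 µL of sterile PBS or water. Keep the plate towards the back, away from door openings. Spread conditions across the plate so that position can't pass for a biological effect.

Before committing more sorted cells, leave a plate of medium in that arrangement for one feeding interval and measure what remains. If the inner wells lose more than about 5 to 10%, check the door seal and put the plate in a loosely lidded box with a dish of sterile water, or use another incubator. If you need all 96 wells, use that box or a plate with a water moat.

Exclude this week's shrunken wells, and treat the central ones cautiously for quantitative comparisons, since they may have dried a little too.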